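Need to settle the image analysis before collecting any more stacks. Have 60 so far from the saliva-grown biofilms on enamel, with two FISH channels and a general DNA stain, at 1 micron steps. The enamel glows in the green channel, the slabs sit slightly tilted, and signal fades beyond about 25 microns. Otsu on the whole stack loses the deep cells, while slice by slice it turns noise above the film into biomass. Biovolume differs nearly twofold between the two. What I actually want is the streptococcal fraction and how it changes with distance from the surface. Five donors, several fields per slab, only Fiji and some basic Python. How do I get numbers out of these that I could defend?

I'd measure streptococcal volume as a fraction of total biomass in bins of height above the enamel, using thresholds anchored to background noise. A ratio within each bin cancels much of the fading, provided the channels fade similarly.

First fit a plane to the enamel surface in Python, using its green autofluorescence. Calculate each voxel's height above it, and mask the enamel plus a 1 to 2 micron margin. That handles both tilt and glow.

Next, estimate attenuation for each channel from the brightness of cells against depth below the biofilm top. Avoid whole-slice means, which confuse dimness with sparseness. Subtract background, apply a small median filter, and let the threshold follow that decay, with a floor about three standard deviations above cell-free background. The floor stops empty slices becoming biomass. Exclude depths where cells approach it, even if that costs you the base of thick films.

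Count streptococcal voxels within the total mask in 5 micron bins. Use a universal FISH probe as the denominator if you have one, otherwise DNA. Average fields within slabs, then donors, and show all five donor curves, since n is five.

Before freezing the script, check it against about ten hand-annotated crops spanning the depths, and shift thresholds by 20% either way. A trend that survives both is defensible. If the base is unreadable, use laser power compensation or cross-sections for future samples.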